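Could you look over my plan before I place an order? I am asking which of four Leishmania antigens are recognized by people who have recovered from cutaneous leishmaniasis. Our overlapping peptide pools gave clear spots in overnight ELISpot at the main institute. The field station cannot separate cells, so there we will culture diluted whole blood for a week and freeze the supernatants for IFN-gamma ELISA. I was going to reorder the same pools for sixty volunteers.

Change the order to recombinant proteins. Your ELISpot needed only hours of stimulation, whereas a week-long response needs antigen that persists while cells divide. Blood proteases probably destroy peptides too soon, so you could return with blank supernatants from people who do recognize your antigens.

Ask the supplier for less than 20 EU/mg of endotoxin, which keeps exposure below 0.1 EU/mL at your working dose of 5 µg/mL. Dilute blood 1:10 in RPMI with glutamine, culture for seven days at 37°C in 5% CO₂, and subtract each volunteer's background. Alongside medium and mitogen, run a known protein antigen and an irrelevant protein produced identically.

This advice rests on limited evidence, and other groups' findings vary. Before traveling, try a known antigen in both forms, overnight and for a week, in recovered and unexposed people. Peptide responses that appear only overnight point to the format. Let the unexposed group set your cutoff.

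If protein is unobtainable, use the pools in overnight whole blood, accepting that this favors circulating effector cells.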